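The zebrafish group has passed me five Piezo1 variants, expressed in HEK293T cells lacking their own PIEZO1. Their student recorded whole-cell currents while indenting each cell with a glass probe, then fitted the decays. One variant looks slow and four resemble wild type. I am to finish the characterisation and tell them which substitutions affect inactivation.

I cannot clear those four yet. Cells relax under a stationary probe, so channels probably close as force fades, even when inactivation is badly impaired. All five need cell-attached pressure clamp beside wild type. I will apply 500 ms near-saturating suction steps and divide peak by final current, where lower means impaired. I will also measure how much 500 ms at −20 mmHg shrinks an immediately following −60 mmHg response. Normal requires both to match. Laboratories' findings are mixed, so I will check whether poking and suction agree for these fish channels.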